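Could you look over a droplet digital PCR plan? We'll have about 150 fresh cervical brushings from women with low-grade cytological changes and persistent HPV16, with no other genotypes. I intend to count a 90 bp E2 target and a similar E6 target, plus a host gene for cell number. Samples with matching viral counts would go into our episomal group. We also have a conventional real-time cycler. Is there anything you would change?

I would widen the coverage. However precisely you count that E2 fragment, a virus broken elsewhere still supplies it. E2 ratios miss about a quarter of integrations, and those women would land in your episomal group.

On your real-time cycler, measure E1, E2, E4/E5, L2 and L1 against E6/E7, using 1–2 kb amplicons that jointly cover E1 through L1. Use HPV16-specific primers, hydrolysis probes and individual standard curves. Call integration if any ratio falls below 0.9. Expect to miss under a tenth, with hardly any cost in specificity. Five short droplet assays would leave gaps, and I wouldn't count on them doing as well.

First check that about ten replicates of intact plasmid in human DNA stay above the cutoff. Then run SiHa and 30–50 samples with normal E2 ratios, and sequence junctions for a few repeatable drops outside E2.

Above roughly 40 copies per cell, about a quarter of integrations still escape. Use the droplets to measure load and flag those negatives, and assign your groups from the five-region panel.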